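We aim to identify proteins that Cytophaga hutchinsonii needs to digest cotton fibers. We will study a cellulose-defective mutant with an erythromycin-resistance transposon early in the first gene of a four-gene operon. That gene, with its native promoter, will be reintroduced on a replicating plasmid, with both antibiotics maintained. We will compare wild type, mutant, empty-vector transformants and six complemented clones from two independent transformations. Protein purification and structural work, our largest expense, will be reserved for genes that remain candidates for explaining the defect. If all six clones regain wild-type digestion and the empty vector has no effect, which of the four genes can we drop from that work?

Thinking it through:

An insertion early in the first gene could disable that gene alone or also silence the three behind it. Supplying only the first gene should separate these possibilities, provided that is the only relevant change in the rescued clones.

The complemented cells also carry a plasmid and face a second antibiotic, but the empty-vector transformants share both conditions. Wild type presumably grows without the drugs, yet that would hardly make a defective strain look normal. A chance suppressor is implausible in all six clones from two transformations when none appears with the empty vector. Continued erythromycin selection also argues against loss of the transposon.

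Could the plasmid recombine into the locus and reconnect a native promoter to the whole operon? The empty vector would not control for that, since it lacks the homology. Would anything else in the design expose it? With the transposon early in the gene, most of the shared sequence lies downstream of it. A single crossover there would restore the operon while keeping both resistances. All six clones carry that same homology, and growth on cotton could enrich recombinants in each, so their agreement cannot exclude it.

Rescue could therefore overcredit the first gene when a downstream protein is really responsible. The worry would largely vanish if the gene were last in its operon, or if the insertion were known to leave downstream expression normal. Here three genes follow it, and their expression is unmeasured.

I would drop none yet. Measure the downstream transcripts by RT-qPCR in all four groups, using the cultures assayed for digestion, and check the rescued locus by vector-to-chromosome junction PCR. If digestion recovers while the locus and downstream expression remain as in the mutant, drop the three. If downstream expression returns, all four remain candidates until unmarked in-frame deletions separate them.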